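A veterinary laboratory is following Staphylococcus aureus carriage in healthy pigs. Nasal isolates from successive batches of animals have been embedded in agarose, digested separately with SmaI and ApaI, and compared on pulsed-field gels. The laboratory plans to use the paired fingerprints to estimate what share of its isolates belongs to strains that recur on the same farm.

Pigs commonly carry lineage ST398, whose DNA methylation blocks SmaI while leaving ApaI usable. The consequences follow from how fingerprints arise.

Bands require cutting, and protection from cutting is inherited. Missing profiles therefore cluster within clones.

Let clone i have frequency p(i) and probability q(i) of yielding both profiles. Among complete pairs, its expected share is approximately p(i)q(i) / Σp(j)q(j), summing over all clones.

Random mishaps make q equal across clones, so it cancels. Inherited protection makes q zero, so that clone disappears however common or long-lived it is. Further sampling cannot restore it.

Inclusion must therefore depend on the enzyme that works. Group all isolates by ApaI. To distinguish protection from mishap, repeat failed SmaI digests once using fresh plugs and a SmaI-digestible control. When the control cuts and the plug digests with ApaI, record renewed failure as "SmaI non-typeable" within the pulsotype. Calculate the recurring share with these isolates included.

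Finally, different strains can share the same protection, so mark these groups as single-enzyme matches and check representatives by genome sequencing.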